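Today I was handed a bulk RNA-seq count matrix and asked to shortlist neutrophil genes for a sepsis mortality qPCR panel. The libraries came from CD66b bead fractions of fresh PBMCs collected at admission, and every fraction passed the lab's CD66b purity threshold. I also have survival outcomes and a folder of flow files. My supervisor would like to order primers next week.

Before ranking anything, I have to know whose RNA this is. Septic PBMCs can contain CD66b-low CD14⁺CD15⁻ monocytic cells that bind the beads and pass the purity gate beside CD66b-high granulocytes. A gene could therefore predict death simply because those patients' tubes held more monocytic cells.

I will first reopen the flow files and, if CD14 was stained, measure both populations on a CD66b versus CD14 plot of live singlets, with monocytes inside the scatter gate. Even a minority matters. At cell fraction f and relative RNA yield r, its RNA share is fr/(fr + 1 − f). Illustrative values of 0.1 and 5 give over a third.

Next I will see whether VCAN and CSF1R rise with that fraction, and whether each candidate's association with death survives adjustment for it.

If CD14 was omitted, those transcripts can only raise suspicion, and I must report that the samples may contain both lineages. How often this happens is poorly known. Either way, I will confirm candidates in sorted CD66b-high CD14⁻ cells before calling them neutrophil genes.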